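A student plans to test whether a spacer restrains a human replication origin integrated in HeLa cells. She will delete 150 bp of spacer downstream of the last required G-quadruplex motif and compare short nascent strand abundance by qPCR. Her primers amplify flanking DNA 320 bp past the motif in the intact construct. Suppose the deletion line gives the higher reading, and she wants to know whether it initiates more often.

Nascent strand signal can depend on where you measure it. A shortened β-globin origin in chicken DT40 cells reads about double when measured nearly 200 bp closer to its motifs.

**Why is her reading ambiguous?** The deletion moves her amplicon from 320 to 170 bp.

**Can she halve it?** No. The effect isn't established for human origins, and twofold is no correction factor.

**What should she do?** She should add a pair 150 bp further out and calibrate both on genomic DNA. On one deletion-line preparation, disagreement beyond replicate scatter shows that placement matters. She should compare the constructs at 320 bp.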